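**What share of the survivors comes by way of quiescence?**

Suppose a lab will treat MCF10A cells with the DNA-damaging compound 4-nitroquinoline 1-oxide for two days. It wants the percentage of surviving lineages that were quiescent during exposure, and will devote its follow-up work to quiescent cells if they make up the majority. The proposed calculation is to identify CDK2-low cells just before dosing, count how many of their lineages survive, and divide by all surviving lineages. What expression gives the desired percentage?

Start with how a survivor arises. A fraction q of lineages is quiescent at dosing. In these cells, stress then rapidly converts a fraction c of the others, where c runs from about a fifth to most of them. There are thus three classes, with weights q, (1 − q)c and (1 − q)(1 − c).

Call their survival probabilities Sq, Sc and Sp, for already quiescent, converting and persistently cycling. Total survival is

T = qSq + (1 − q)cSc + (1 − q)(1 − c)Sp.

The share of survivors that were quiescent during exposure is

F = [qSq + (1 − q)cSc] / T.

The proposed calculation gives only qSq/T. It omits every surviving converter and so underestimates F. Nor can starting labels recover the missing term, since the "cycling" group yields only the blend cSc + (1 − c)Sp. If converters gain protection, that blend approaches Sq as c grows, hiding the benefit.

The terms must therefore come from tracking:

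1. Image subconfluent cells with DHB-mVenus and fluorescent H2B every 12 minutes for 16–24 hours. This gives q.
2. Replace half the medium with 2× compound and record two more days of cytoplasmic/nuclear ratios.
3. Obtain c by counting cycling lineages whose daughters stay at or below 0.5 from 3 hours after anaphase, or whose ratio drops below 0.6 without mitosis.
4. Read the three survival probabilities from Kaplan–Meier curves, scoring death as H2B condensation without division and ending each lineage at its last death. Expect Sp to be lowest.

F describes the survivors, and calling them protected takes two further comparisons. Deaths that precede conversion count against Sp, so classify lineages alive at a fixed time, count later deaths only, and credit conversion only if its advantage remains. Also compare wild type with p21 knockouts under compound and vehicle. Knockouts survive stress substantially worse, which supports protection, although p21 could act through apoptosis instead.

Calculate F with the converters included, and direct the follow-up toward quiescent cells if it exceeds one half.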